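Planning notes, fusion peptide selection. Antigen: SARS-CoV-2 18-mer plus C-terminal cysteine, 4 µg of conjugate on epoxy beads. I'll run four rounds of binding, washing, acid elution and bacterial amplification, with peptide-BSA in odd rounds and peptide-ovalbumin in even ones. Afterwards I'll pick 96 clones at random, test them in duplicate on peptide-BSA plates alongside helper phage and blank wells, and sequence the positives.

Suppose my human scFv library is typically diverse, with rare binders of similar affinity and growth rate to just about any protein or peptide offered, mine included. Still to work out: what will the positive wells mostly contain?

The first concern is the carrier. BSA offers far more surface than an 18-mer, so BSA binders could outnumber peptide binders after round one, and they would score on peptide-BSA plates. However, they gain nothing in the ovalbumin rounds, while peptide binders are enriched in all four. At a rough hundredfold or greater enrichment per productive round, peptide binders gain at least ten-thousandfold on them. A starting excess of perhaps ten- to a hundredfold cannot offset that, given similar affinity and growth. Ovalbumin binders face the same handicap and should also be negative on the screening plates. This protection holds provided BSA is not used to block every round.

Anything shared by both conjugates escapes this filter, notably a common crosslinker at the cysteine. Some clones may recognise that junction, but it is a small target beside the whole peptide and is unlikely to dominate. Bead binders could also persist, but most would fail to bind the plates.

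The positive wells should therefore mostly contain phage displaying peptide-specific scFvs, probably with a few sequences recurring. Plain BSA wells, an unrelated peptide on the same linker, and competition with free peptide would confirm individual clones. Recognition of the native spike protein remains a separate question.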